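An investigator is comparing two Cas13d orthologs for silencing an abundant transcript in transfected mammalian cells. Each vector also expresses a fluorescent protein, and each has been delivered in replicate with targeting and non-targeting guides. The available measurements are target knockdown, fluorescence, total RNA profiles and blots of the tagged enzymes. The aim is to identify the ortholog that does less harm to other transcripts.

Question 1. Should an ortholog be eliminated if it produces fragments beneath the 28S band?

No. Fragmentation may reflect substrate preference and can reverse the true order. The generally cleaner hfCas13d sometimes produces fragments, whereas DjCas13d can change hundreds of genes without any. Normal integrity numbers and depletion of the enzyme's own protein are also poor guides.

Question 2. Which calculation should determine the choice?

Use the untargeted fluorescent protein as a witness to collateral cleavage. At 48 hours, calculate R = T/N for each ortholog, where T and N are its background-subtracted signals with targeting and non-targeting guides. Given comparable knockdown, favor R nearest one. The enzyme-by-guide interaction in a two-way ANOVA tests whether the difference exceeds replicate variation.

Question 3. What could weaken that conclusion?

The losing enzyme might simply be more plentiful, so compare protein in non-targeting wells and titrate if necessary. Also, agreement between reporter loss and transcriptome damage is established only for a few overexpressed targets. For ties or critical decisions, sequence triplicates against each enzyme's own control.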